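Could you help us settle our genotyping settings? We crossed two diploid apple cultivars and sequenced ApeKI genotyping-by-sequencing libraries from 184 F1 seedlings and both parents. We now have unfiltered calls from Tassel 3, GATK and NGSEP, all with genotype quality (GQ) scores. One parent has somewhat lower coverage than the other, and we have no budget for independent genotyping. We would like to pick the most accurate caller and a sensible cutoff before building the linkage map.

The usual approach is to set a strict GQ cutoff and compare callers at the segregating markers they share. Its flaw is that heterozygote overcalling does most of its damage elsewhere, by making invariant sites look like rare-allele SNPs. Callers that tie on shared markers can differ by tens of times in spurious SNPs, even when the worse one is filtered at GQ ≥99. Evidence for that size is limited and involves old versions, so test your own complete outputs as follows.

1. Exclude unrelated or poorly sequenced seedlings, repetitive regions and sites fixed for the alternative allele. Apply a GQ cutoff, then require calls in about 80% of individuals or more.

2. At each site with n called individuals, calculate observed heterozygosity (Ho) as heterozygotes/n and minor allele frequency (MAF) as minor allele copies/(2n). Using these avoids relying on your weaker parent's calls.

3. Treat Ho <0.2 as AA×AA and count every genotype containing the minor allele as wrong. Give this tally the most attention, because it exposes overcalling.

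4. Treat Ho of 0.2–0.8 as mappable. With MAF ≤0.37, the cross is AA×Aa, so count minor-allele homozygotes and inconsistent parents. With higher MAF, it is Aa×Aa, so count homozygous parents. Neither class reveals falsely heterozygous seedlings.

5. Treat Ho >0.8 as AA×aa and count homozygous seedlings and heterozygous parents. Never judge on this class alone, since it flatters a caller that favors heterozygotes.

6. Rerun over a range of cutoffs, as GQ is not comparable between programs. Graph the errors from steps 3 and 4 separately against the number of mappable calls, and those from step 5 against AA×aa calls. Pick your caller and cutoff by comparing errors at equal yield.

7. Confirm Ho clusters near 0, 0.5 and 1, with mappable MAF peaks near 0.25 and 0.5. Map sites with consistent parents and Ho around 0.4–0.6, which removes most spurious SNPs from any caller. Expect 17 linkage groups.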